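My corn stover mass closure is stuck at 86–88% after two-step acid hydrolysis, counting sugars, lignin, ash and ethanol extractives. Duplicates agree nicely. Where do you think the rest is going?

Most of it is probably in fractions you aren't counting. In likely order:

1. Water extractives, including soluble sugars and salts, can be 5 to 15% of stover, and ethanol misses much of that. Extract with water first, then ethanol.
2. Acetyl is typically 2 to 3%. Measure acetic acid in your hydrolysate by HPLC.
3. Uronic acids add about 2 to 4% and can be assayed colorimetrically.
4. Protein adds a few percent. Estimate it from nitrogen, without counting what's in the extractives or lignin twice.

Start with the water extraction and acetate, putting everything on the original dry weight basis and measuring ash after extraction. If you're still below 95%, check that you've included acid-soluble lignin and corrected for sugar degradation with autoclaved recovery standards, since duplicates would hide both omissions.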